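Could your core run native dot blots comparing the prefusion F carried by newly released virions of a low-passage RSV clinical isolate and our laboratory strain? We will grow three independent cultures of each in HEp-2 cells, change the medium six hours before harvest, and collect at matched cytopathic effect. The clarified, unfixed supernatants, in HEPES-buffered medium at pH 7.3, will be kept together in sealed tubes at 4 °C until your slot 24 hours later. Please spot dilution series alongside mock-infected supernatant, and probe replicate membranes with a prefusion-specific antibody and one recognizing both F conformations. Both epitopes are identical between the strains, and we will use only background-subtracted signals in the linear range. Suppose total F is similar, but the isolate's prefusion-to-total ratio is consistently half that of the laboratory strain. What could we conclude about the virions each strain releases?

A consistent twofold difference would be hard to blame on detection. Identical epitopes make unequal antibody affinity unlikely, the mock accounts for medium and ordinary cell background, and working in the linear range excludes saturation. Matching cytopathic effect also limits differences in F from cell debris, although clarified supernatant is never pure virions. I would believe that the isolate's samples held proportionally less prefusion F when we spotted them.

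But how closely would those samples resemble newly released virus? The medium change means the particles are at most about six hours old at harvest, and they then wait another 24 hours. Prefusion F is metastable and converts irreversibly to the postfusion form. Buffering and sealing protect against pH drift and evaporation, but refrigeration does not guarantee that F keeps its shape. Storing the tubes together makes the comparison fair only if both strains convert at the same rate, and residues outside the two epitopes can alter that rate. A laboratory strain may even have been selected for tolerance of handling.

Suppose both strains have 80% of their F in the prefusion form at harvest. If the laboratory strain falls to 70% overnight and the isolate to 35%, you get exactly your result. Total F stays similar because that antibody recognizes the converted protein too, and all three cultures agree because stability is a property of the strain. You would report a difference in what the cells release when it had arisen entirely in the refrigerator. I cannot say that this will happen, but it is plausible, and nothing in the design distinguishes it from your interpretation.

As planned, you could conclude only that the preparations differ after a day at 4 °C. Let us time the harvest to your slot, spot immediately, and spot aliquots of the same supernatants again after 24 hours cold. A gap that appears only later would point to storage stability. One already present at harvest would support less prefusion F on the isolate's virions within hours of release.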